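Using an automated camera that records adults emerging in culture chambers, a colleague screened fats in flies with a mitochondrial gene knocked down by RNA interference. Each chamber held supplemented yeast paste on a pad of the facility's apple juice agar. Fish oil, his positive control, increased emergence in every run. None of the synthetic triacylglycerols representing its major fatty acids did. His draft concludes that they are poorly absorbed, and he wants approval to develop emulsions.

The screen has not yet shown an absorption problem. Juice agar commonly contains nipagin, an antifungal that can harm mitochondria. In animals already compromised, that stress plus mild toxicity from a synthetic fat could erase the fat's entire benefit. Fish oil may rescue regardless, so neither the positive control nor the camera's consistency excludes this. Identical pads do not help either, because an additive can affect treatments unequally.

I recommend these steps before any reformulation.

1. Get the recipes for everything the larvae eat or touch, especially the pads. Look for nipagin, also sold as methylparaben or Tegosept. If no additive plausibly stresses mitochondria, this test has lower priority.

2. Prepare chambers with and without the suspect additive. In each kind, offer plain paste, each synthetic fat and fish oil, at the original doses and by the original method. Plain paste without the additive is essential for separating rescue from relief of toxicity.

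3. Give healthy control flies the same diets. Even slightly reduced emergence suggests harm that could offset a rescue.

4. Begin with at least five independent chambers of 25 first-instar larvae per condition, adding more if they vary widely. Pour pads fresh and record microbial growth.

5. On each medium, calculate benefit as the supplemented fraction emerging minus the unsupplemented fraction. Masking is benefit without the additive minus benefit with it. Report its uncertainty with chambers as replicates.

A fat that beats its matched control on additive-free pads is sufficient under those conditions, though he must compare it with fish oil before crediting it with the whole effect. Equal improvement in every group means that the additive is harmful but leaves the discrepancy unexplained. Continued failure would justify work on purity, dose, uptake and combinations.

Support for masking comes from survival in a single fly mutant. Combined mitochondrial stress remains an untested explanation, and impurities or microbes could contribute.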